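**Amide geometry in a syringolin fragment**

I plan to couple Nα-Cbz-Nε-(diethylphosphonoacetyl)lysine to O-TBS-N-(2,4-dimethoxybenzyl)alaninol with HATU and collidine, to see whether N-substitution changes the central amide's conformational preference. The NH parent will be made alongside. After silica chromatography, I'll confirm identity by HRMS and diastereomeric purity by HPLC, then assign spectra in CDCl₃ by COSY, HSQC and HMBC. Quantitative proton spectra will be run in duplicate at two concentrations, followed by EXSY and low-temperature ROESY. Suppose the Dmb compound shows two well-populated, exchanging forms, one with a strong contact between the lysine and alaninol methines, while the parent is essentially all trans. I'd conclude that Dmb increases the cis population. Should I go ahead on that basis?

Picture the two geometries of the central amide. With the lysine alpha carbon and alaninol methine carbon on the same side, their protons can approach to roughly 2 to 2.5 Å. In the trans form, they are roughly 4 Å or more apart. Because the ROE falls with the sixth power of distance, a strong contact discriminates well.

Could we get these observations without any cis amide? Lysine epimerization during a hindered coupling could double the signals, but epimers would not exchange in EXSY, and HPLC checks for them separately. Cbz rotamers would exchange, but rotating that carbamate would not bring the methines together across a trans central amide. Aggregation in chloroform is plausible with these NH and phosphonate groups, although it should show in the concentration comparison.

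We should also test the cross-peak itself. Dmb benzylic protons may fall near the methines, but HSQC and HMBC distinguish those sites and would reveal overlap. TOCSY leakage is an unlikely source because the carbonyl and nitrogen separate the two spin systems. Exchange can carry an ROE from one rotamer to the other, but cooling suppresses that, and direct exchange peaks have the opposite sign to true ROEs. Even a relayed contact would need a form in which the methines were close.

Finally, could the parent be hiding substantial cis? Secondary amide rotation is normally slow on the NMR timescale, so a sizeable population should give separate signals. The proposed difference also makes physical sense, since replacing hydrogen with Dmb removes much of the steric advantage of trans.

None of these risks looks large enough to warrant a change, so we should go ahead as planned. Given those observations, I would be quite confident that Dmb increases the backbone cis population of this fragment in CDCl₃.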